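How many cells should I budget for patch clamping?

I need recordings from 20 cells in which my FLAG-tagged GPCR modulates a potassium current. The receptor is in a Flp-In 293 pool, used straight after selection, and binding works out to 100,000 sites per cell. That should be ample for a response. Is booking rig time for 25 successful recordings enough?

"Straight after selection" means uncloned, so 100,000 is only an average. Even with one integration site, some receptors give resistant cells ranging from undetectable to very high expression. Before booking, stain chilled live cells for an extracellular tag and measure the negative fraction, f, against parental cells. Budget at least 20/(1 − f) recordings, plus a margin for chance. Until then, cost out f = 0, 0.25 and 0.5, which require about 20, 27 and 40. Those fractions are hypothetical, and apparently negative cells may still respond. One tight positive peak would support your plan.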